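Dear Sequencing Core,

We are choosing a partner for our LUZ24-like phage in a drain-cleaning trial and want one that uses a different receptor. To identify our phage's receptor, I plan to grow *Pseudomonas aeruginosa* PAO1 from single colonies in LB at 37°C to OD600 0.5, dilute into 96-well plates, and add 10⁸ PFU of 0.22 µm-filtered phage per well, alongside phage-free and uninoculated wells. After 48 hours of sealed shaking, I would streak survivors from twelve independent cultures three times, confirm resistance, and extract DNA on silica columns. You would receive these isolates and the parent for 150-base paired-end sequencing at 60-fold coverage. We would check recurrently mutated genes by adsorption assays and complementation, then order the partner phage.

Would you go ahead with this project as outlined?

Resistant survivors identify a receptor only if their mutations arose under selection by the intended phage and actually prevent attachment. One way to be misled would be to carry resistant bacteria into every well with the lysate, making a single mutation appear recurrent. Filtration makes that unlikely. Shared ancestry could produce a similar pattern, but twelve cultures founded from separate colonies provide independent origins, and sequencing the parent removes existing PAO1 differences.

Selection also requires the phage to kill the parent under the chosen conditions, and the outline does not show that it does so in LB. Surface structures can vary with growth conditions, but reasoning cannot say which medium suits this phage. Experiments with LUZ24-like phages, so far few, indicate that exponential PAO1 in LB carries little of their receptor, the polysaccharide Psl. Killing is weak and sensitive cells swamp the mutants, whereas cultures in acetate minimal medium clear. Results vary between laboratories, so this needs checking locally.

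The project should therefore begin with a choice of medium. Dilute exponential cells to 10⁵ CFU/mL in LB and in MOPS minimal medium with 20 mM acetate, calcium and iron. Follow optical density for 24 hours at 37°C, with and without one phage per cell. Divide the area under each infected curve by that of its control, and choose the medium with a low ratio and visible clearing.

Next, grow the independent precultures in that medium to OD600 0.5, distribute 10⁴–10⁵ cells with 10⁸ PFU per 200 µL well, and shake for 48 hours. Keep the same medium for all three streaks, resistance testing and adsorption assays, and only then send the confirmed isolates for sequencing.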